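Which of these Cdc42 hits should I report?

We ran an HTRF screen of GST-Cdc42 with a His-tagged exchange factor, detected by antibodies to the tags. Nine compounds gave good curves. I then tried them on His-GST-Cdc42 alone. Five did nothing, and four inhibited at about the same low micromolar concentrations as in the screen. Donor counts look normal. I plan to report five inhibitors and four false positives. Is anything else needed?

Report the four as unresolved and keep them. Removing the exchange factor left Cdc42 available to bind compounds, so this experiment cannot separate Cdc42 ligands from detection artefacts. Similar potencies do not settle it, as occupancy of one site could drive both responses.

The missing experiment is His-GST with no Cdc42 attached. Find the His-GST-Cdc42 concentration that reproduces your screening signal, and use His-GST at that concentration to keep GST dimerisation comparable. Titrate all nine compounds in the three assays without changing antibodies or buffer.

- If His-GST falls at doses similar to those active in the screen, reject the compound.
- If His-GST stays flat but His-GST-Cdc42 falls, keep it as a possible Cdc42 binder.
- If both stay flat, keep it with its binding site unassigned.

Test both retained groups by SPR or thermophoresis on Cdc42 lacking GST. There is little evidence on how often the second pattern means specific binding, and denatured or aggregated protein could give it too. Before claiming inhibitors, confirm by endogenous co-immunoprecipitation normalised to bait, then measure Cdc42 activation in cells.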